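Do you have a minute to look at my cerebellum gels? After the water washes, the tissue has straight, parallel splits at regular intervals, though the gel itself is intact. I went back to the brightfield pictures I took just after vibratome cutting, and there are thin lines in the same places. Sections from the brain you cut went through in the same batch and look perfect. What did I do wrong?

This looks like vibratome chatter, which is common and easy to fix. The lines were there straight after cutting, and the other sections expanded well in the same batch, so your gel processing is fine. The blade left regularly spaced weak lines, and expansion opened them up.

Before cutting again, I would go through these in order:

1. The blade may have been loose, dull or badly angled. Clamp a fresh one firmly at the usual angle, and run the vertical vibration calibration if the machine has one.
2. The advance may have been too fast. Start around 0.1 to 0.2 mm/s with an amplitude of about 1 mm, and slow down if the blade pushes the tissue.
3. The block may have wobbled. Trim a flat base, keep it under about 5 mm tall, blot it and use a thin layer of glue. Embedding in 3 to 4% agarose supports the folia, and removing loose meninges stops them dragging.
4. The brain may have been too soft. If it feels softer than usual, postfix it overnight in 4% PFA at 4°C, provided your antigens tolerate that, and cut in cold PBS.

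If you remember how the block was mounted, your pictures can narrow this down. Lines parallel to the blade edge indicate chatter, while lines along the direction of travel indicate nicks or debris on the blade.

Next time, check the first two or three sections under brightfield with the condenser aperture partly closed, and adjust before you reach the region you need. If the lines persist, cut a spare piece of well-fixed brain with the same setup. Clean sections would point to your tissue or its mounting, and more lines to the machine.

The existing splits cannot be repaired, but the areas between them may be usable for local imaging if you avoid the distorted edges. Screen your remaining sections too, since some may be clean enough to embed.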